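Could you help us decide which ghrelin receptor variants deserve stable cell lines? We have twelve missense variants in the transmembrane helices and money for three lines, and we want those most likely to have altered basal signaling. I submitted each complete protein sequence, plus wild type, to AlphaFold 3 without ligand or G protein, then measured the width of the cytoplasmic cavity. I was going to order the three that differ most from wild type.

Hold the order until you have predicted them again without the C-terminal tail. AlphaFold 3 can lodge that disordered segment in the effector cavity and arrange the helices around it, so your ranking could reflect where the tail landed. This can happen at low confidence, and trimming finished models cannot undo it.

First check whether tail residues occupy your widest cavities. Then end all thirteen input sequences at the same position just beyond helix 8. Confirm that this helix survives and that a nearby endpoint gives a similar ranking.

Generate five models from each of 20 seeds per sequence. Plot the Cα distance 3.50 to 6.36 against 5.58 to 8.47, in generic numbering, alongside active and inactive reference structures. Compare with equally sampled complete sequences, because the size of the tail's effect is not established.

Shortlist variants whose distributions still differ from wild type after truncation. Model frequencies do not measure basal activity, and the predictor may miss substitution effects, so try a transient signaling assay before paying for stable lines.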